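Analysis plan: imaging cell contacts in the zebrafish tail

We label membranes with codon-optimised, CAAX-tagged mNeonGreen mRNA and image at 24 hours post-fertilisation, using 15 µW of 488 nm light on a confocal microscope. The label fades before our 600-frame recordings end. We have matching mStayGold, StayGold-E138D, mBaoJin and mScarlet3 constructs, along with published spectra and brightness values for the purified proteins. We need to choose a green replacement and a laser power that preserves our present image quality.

Power will be set from brightness measured in embryos. Purified-protein values suggest that StayGold monomers need less light than mNeonGreen, but they can overestimate embryo signal roughly 1.5- to 3-fold. Even a cautiously discounted estimate could leave us with half the power we need. Signal also depends on folding, maturation and persistence, although the cause of this shortfall is unestablished.

We expect mStayGold only to match mNeonGreen, so it will start at 15 µW. E138D is about half as bright and will start at 30 µW. mBaoJin is also dimmer and will need a calibrated increase. These approximate expectations rest on one confocal system, so we will check them as follows.

1. We will confirm that all green constructs share the same tag and codon optimisation.
2. We will co-inject about 40 pg of each green mRNA with 40 pg of CAAX-tagged mScarlet3 mRNA at the one-cell stage, to control for injection variability.
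3. At 24 hours, we will image about 20 embryos per construct, three fields each, at identical settings.
4. We will subtract each channel's laser-off background, divide mean green by mean red, and average within embryos. Constructs will be compared using Kruskal–Wallis and Dunn's tests.
5. We will calculate B as the candidate's mean ratio divided by that of mNeonGreen, using B = 1 if they are indistinguishable. Below saturation, the required power is 15 µW divided by B.
6. We will verify that this power restores our usual raw signal and image quality.
7. We will record 600 frames in triplicate at several powers, normalise to starting intensity, and compare bleaching at matched initial signal, because equal power flatters dim proteins. We will log power after the objective and scanned area.

The expected gain is photostability, so we will not underexpose a dim variant to protect it. Unless calibration indicates otherwise, we will adopt mStayGold.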